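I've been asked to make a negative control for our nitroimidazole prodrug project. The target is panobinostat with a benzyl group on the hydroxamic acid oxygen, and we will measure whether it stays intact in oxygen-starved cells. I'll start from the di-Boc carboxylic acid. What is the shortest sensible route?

I would make the hydroxamic acid first and alkylate it if the mask were 1-methyl-2-nitroimidazol-5-ylmethyl, since that alkoxyamine is unstable. My compound only shares a project with that mask. It carries plain benzyl, and O-benzylhydroxylamine is sold as a salt and couples well. Coupling also guarantees attachment through oxygen and saves a step on the scaffold.

I'll order the hydrochloride and couple it to my acid with PyBOP and triethylamine in THF, allowing extra base to neutralise the salt. Then I'll purify, check the NMR and take off the Boc groups.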